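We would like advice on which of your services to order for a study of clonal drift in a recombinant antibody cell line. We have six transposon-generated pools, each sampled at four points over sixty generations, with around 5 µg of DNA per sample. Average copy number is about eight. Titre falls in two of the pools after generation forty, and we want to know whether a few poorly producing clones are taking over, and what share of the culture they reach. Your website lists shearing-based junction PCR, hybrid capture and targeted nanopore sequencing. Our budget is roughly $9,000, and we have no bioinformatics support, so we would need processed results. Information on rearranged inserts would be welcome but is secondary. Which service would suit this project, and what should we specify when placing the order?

Order shearing-based junction PCR with unique molecular identifiers (UMIs) for all 24 samples. It measures each insertion's abundance, and it is usually the most economical way to follow clones. Your budget allows $375 per sample, so request a quote including analysis. If it runs over, keep all timepoints for the two declining pools and one stable pool, and just the first and last for the others.

Specify the transposon, vector sequence, host line and reference assembly. Ask for about 1 µg per sample split across duplicate libraries and one to two million read pairs per sample. Have abundance calculated from UMIs, with read and shear-point fractions alongside. Shear points saturate for dominant clones, so they can understate a takeover even after statistical correction. Include untransfected host DNA if you can.

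Request site abundance tables, time-course plots, diversity scores and grouping of sites that move together. Specify filtering on mapping quality and junction integrity, since a strict whole-read identity cutoff can occasionally erase a real site. Ask explicitly for estimated cell fractions, because at eight copies per cell, a clone making up 40% of the culture appears as eight sites of roughly 5% each. Groupings are inferred, so confirm the leading clones by junction ddPCR.

Hybrid capture is better if rearrangements become the priority, while nanopore suits resolving insert structure in a few samples with high molecular weight DNA. Save your remaining DNA for that.

Sequencing won't show that an expanding clone produces poorly, so measure productivity in subclones from late cultures. If titre falls without clonal shifts, check for silencing or copy loss.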